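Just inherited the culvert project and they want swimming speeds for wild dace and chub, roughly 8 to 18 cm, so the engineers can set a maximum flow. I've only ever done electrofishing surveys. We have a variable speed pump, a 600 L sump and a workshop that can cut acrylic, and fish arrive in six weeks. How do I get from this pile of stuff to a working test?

I'd build a recirculating flume and run fixed-speed endurance trials, since the engineers need to know how far fish can get against a given flow.

1. This week, confirm permits, get the culvert length and measure your pump's output. A 20 × 20 cm section needs 60 L/s to reach 1.5 m/s. If you're well short, build a propeller-driven loop or borrow a flume.
2. By week three, build a lidded section at least 1 m long so fish can burst and coast, with honeycomb and a tapered inlet upstream and mesh downstream. Keep it near 20 × 20 cm, so your biggest chub's cross section (π × depth × width / 4) fills about 2%, with 5% as a precautionary ceiling. Near the conventional 10% limit, cramped fish can quit early.
3. By week five, map velocities at each setting and check that you can hold river temperature and oxygen above 80%.
4. Let fish settle for several days, fast them for 24 hours and allow an hour at gentle flow.
5. Pilot six per species, adding 10 cm/s every five minutes until they stay on the mesh for five seconds.
6. Time fresh fish at four speeds around that result, aiming for ten per speed, species and size class, and stop at 30 minutes.

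Distance gained is swimming speed minus water speed, multiplied by endurance time. Base the limit on what about 90% of the smallest fish can pass at migration temperatures. Shading the upstream end helps reluctant wild fish swim.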